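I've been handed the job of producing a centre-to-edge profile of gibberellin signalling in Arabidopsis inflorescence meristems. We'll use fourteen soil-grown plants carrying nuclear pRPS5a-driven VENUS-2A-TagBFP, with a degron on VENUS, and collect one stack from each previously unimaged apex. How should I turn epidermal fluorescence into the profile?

Cumulative bleaching over sessions would be most people's concern, but each apex is imaged only once.

What matters more is that I'll be reading a quotient as though only one process could move it. Anything else that unbalances its terms gets credited to that process. Mice given an unfamiliar injection can drink extra water, probably from stress, so their sucrose share falls although they drink as much sucrose as before. My equivalent of total intake is TagBFP, and a ratio lowered by position would become a false signalling peak.

For unexplained reasons, this construct does read lower at the centre without any degron, exaggerating stem-cell signalling. I'll image a matched nondegradable line under the same conditions, normalise each meristem to its peripheral median, and average in bins fine enough to resolve the stem-cell domain. Then I'll divide the sensor ratios by this baseline and, since that correction is unvalidated, show both raw profiles alongside.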